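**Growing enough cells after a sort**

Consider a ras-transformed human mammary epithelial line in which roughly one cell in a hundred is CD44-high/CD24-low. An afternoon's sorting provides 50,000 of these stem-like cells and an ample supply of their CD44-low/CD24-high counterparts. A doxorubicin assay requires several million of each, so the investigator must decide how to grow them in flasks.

Assay-day populations are shaped by both medium and attachment. Mammosphere medium enriches stem-like cells in suspension largely because other cells die. On plastic, it still loses the non-stem fraction, and stem-like cells produce epithelial CD44-low/CD24-high progeny within 14 days.

To retain both phenotypes for about a month, maintain monolayers in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Repeat cytometry weekly and before dosing. Because experience varies among laboratories, confirm survival, markers and appearance in a two-week pilot.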